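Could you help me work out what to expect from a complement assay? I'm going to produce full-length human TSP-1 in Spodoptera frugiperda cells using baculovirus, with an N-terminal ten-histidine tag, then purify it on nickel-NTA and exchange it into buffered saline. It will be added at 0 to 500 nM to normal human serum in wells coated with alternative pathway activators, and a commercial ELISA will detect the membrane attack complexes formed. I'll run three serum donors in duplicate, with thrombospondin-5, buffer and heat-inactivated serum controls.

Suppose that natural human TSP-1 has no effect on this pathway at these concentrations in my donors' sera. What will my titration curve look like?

At 500 nM, trimeric TSP-1 amounts to roughly 0.2 mg/mL and carries 1.5 µM of tag. Assuming a typical serum dilution of about twentyfold, C3 is roughly 300 nM and factor B roughly 100 nM. The added protein is therefore abundant enough to matter if the recombinant form has an activity that the natural one lacks.

The histidine tag could conceivably take up the magnesium needed by the convertase or bind a complement component. However, magnesium is present at millimolar levels, about a thousand times the tag concentration, and histidine binds it poorly. The tag is also mostly uncharged at pH 7.4, so it is a poor mimic of the polycations that disturb complement. Appreciable inhibition would require a specific, submicromolar interaction, which there is no good reason to expect.

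Leached nickel can stabilise the alternative pathway convertase, but buffer exchange should leave a few micromolar at most. That faces a large excess of magnesium and the millimolar EGTA normally present in the assay diluent, which binds nickel tightly.

Insect cells also attach mannose-terminated glycans, which could engage mannose-binding lectin and consume complement in solution. That route needs calcium, however, and the same magnesium-EGTA diluent suppresses it. Residual virus or cell debris would have to survive purification in substantial amounts to compete with a well coated with activator, which is unlikely for a reasonably clean preparation.

The titration should be essentially flat from 0 to 500 nM, staying near 100% of each donor's buffer control when the added volume is matched across wells. Absolute signals will differ between donors, thrombospondin-5 should also be flat, and heat-inactivated serum should sit near background. The tag and expression host are unlikely to produce an apparent inhibition curve.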